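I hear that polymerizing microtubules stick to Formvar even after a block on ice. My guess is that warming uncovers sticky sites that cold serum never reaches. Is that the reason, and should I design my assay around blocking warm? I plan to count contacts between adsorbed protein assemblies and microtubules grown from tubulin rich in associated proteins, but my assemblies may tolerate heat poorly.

The sticking is real, but your explanation is only a possibility. A short block might simply be unfinished. A second, warm block is reported to be required, yet it has not been shown to outperform an equally long cold one.

Start with 10% goat serum for 10 minutes and 5% bovine serum albumin for 3 minutes on ice. Rinse in cold tubulin buffer, then by default repeat the serum for 15 minutes at 37°C. Put protease inhibitors at 1:100 in both serum steps.

Since heat worries you, try that second step at each temperature on duplicate empty grids, alongside unblocked ones. Rinse them equally, apply the same tubulin mix for 5 minutes at 37°C, and count microtubules across ten random fields per grid.

Expect leftover background either way. Your evidence for binding must be that assemblies touch microtubules distinctly more often than similarly sized latex beads on identically blocked grids. Include those beads in every assay, and move the second block onto ice only if it cuts background just as far.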